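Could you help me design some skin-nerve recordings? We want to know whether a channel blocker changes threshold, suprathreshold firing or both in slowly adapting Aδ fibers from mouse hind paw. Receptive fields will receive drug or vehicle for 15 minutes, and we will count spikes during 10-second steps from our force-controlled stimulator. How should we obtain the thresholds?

Your conclusion will set two measurements against each other, so both must be able to register a change. If one moves only in large jumps, it tends to stay put while the other responds, and the treatment looks more selective than it is.

The customary von Frey filaments would create that imbalance. Each threshold gets rounded up to the next filament, which can conceal a 50% rise in a fiber. Matching medians beside falling spike counts would tempt you to say that the blocker spares threshold, without having shown it.

Use your stimulator to deliver a continuous ramp under force feedback, and take the measured force at the first evoked spike. Ramps probably catch shifts that filaments miss, though a direct comparison is lacking. Pilot 0 to 100 mN over 10 seconds at the most sensitive spot, slowing down if fibers fire almost immediately, then fix the rate and tip. Record silent fibers as above the maximum, and run your steps separately. Describe the effect as purely suprathreshold only if the confidence interval for the threshold difference rules out a shift that would matter.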